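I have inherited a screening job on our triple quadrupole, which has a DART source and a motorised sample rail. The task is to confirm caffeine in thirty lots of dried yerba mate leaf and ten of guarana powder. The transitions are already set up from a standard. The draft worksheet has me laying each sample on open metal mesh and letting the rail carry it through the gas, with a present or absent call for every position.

These signals arise when heated gas desorbs compounds, which are ionised and drawn into the inlet. That same flow can lift powder off mesh and tear scorched flakes from leaves, whether they rest on a rail or in forceps. Selective transitions won't protect me, because caffeine from lodged debris looks identical to caffeine from the current lot.

I therefore need a wrapper that passes vapour and stops solids. Using gloves, I'll make twice-folded cones from 7 cm cellulose filters, place 10 mg of mate or 20 mg of guarana at the bottom, and pinch each closed in a holder. I'll park the rail with the loaded tip on the gas axis and the holder outside it, leaving 3 cm between source and inlet.

My first attempt will use positive ions, helium at 3 L/min and 30 seconds. Mate gets 350 °C and a 50 V grid, while guarana gets 200 °C and 350 V. Those values come from a single instrument, and my mount is untested. I'll adjust height and temperature until triplicates clear a signal-to-noise ratio of 3, and follow strong lots with empty cones.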